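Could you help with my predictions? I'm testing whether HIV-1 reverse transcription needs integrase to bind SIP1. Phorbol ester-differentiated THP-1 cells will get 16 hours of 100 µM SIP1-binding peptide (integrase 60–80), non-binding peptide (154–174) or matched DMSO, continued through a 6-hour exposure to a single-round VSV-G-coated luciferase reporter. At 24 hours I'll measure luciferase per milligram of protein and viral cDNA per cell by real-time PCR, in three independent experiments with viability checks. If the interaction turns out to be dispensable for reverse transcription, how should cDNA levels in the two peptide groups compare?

The detail that stands out is that the peptides are present at 100 µM while the virus is entering. Viral cDNA depends on entry as well as reverse transcription, so a peptide that hindered attachment or uptake could lower it even if SIP1 binding were irrelevant.

For that to separate your two peptide groups, though, 60–80 would have to impair entry appreciably more than 154–174 does, in cells that remain healthy. Both are 21 residues long and are given at the same concentration for the same time, so the general effects of peptide loading and solvent are shared, and the DMSO group will reveal any effect common to both peptides. A sequence-specific effect is possible, but VSV-G enters through LDL receptor family members and endocytosis, a route in which integrase plays no part. Substantial membrane damage should also show in your viability checks. There is no good reason to build an entry defect into your prediction.

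**If the interaction is dispensable, cDNA per cell should be about the same in the two peptide groups, and close to the DMSO value.** The 60–80 peptide could occupy SIP1 and keep it away from integrase, but reverse transcriptase would copy the genome regardless. Across your three experiments, the ratio of cDNA between the peptide groups should scatter around 1, with no consistent reduction by the binding peptide.

Luciferase per milligram should also be similar, provided the interaction isn't needed at a later step, such as nuclear import or integration. If it is, luciferase would fall with 60–80 while total cDNA stayed roughly level. By contrast, if reverse transcription does need the interaction, you would expect 60–80 to lower both cDNA and luciferase, with 154–174 remaining near DMSO.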